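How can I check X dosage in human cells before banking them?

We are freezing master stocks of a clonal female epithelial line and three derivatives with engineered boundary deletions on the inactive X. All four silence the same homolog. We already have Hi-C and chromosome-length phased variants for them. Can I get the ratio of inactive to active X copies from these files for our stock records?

Hi-C counts depend on how many contacts are recovered from a chromosome as well as on how many copies exist, and the inactive X (Xi) can yield more intrachromosomal, or cis, pairs per copy than the active X (Xa). You should therefore estimate the ratio using only trans pairs, which join different chromosomes.

Counting everything can add something like 10–20% to the Xi, which resembles a subpopulation with an extra copy. Autosomes cannot correct an effect specific to the X. Nor can you rely on dividing by your original line, since structural edits can make the inflation larger in the derivatives.

For each stock:

1. Deduplicate, and retain pairs with MAPQ of 30 or more at both ends.
2. Select the trans pairs, leaving out those between the X homologs.
3. Assign each end to a haplotype from its own variants. A mate on another chromosome cannot tell you its allele.
4. Count ends per chromosome and haplotype. Call the haplotype from the Xi's parent I and the other A. If autosomal parentage is unknown, use fixed labels, recognizing that the baseline then cannot correct parent-specific mapping bias.
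5. Plot I/A for each autosome and exclude obvious outliers, which may be aneuploid.
6. Compute Xi/Xa = [I(X)/A(X)] / [ΣI/ΣA], summing over the retained autosomes.
7. Normalize each autosome likewise and use their spread to judge the X. Balance gives about 1, an additional Xi 2, an additional Xa 0.5, and Xi loss 0. Mixtures fall between these values.
8. Repeat with all pairs, cis pairs, and cis pairs separated by at least 20 kb. An excess absent from trans points to a contact artifact.

Support for this approach is limited to a little mouse work, the mechanism is unsettled, and nuclear position could influence trans counts. Check against genomic DNA allele ratios where possible. For your records, add a karyotype for absolute numbers and XIST RNA FISH for inactivation status.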